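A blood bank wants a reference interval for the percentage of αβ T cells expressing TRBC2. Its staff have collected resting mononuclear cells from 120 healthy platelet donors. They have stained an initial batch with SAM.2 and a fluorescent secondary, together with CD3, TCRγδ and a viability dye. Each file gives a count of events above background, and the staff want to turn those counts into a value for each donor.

Among live, single CD3+TCRγδ− lymphocytes, let p be the fraction bearing TRBC2. Ignoring rare exceptions, 1 − p bear TRBC1.

If the antibody detects a fraction s of its targets, direct counting returns sp. For indirect SAM.2 staining, s varies by donor and can fall to around two thirds or below.

Normalizing to single positives returns sp / (sp + 1 − p), which is also too small. Supposing p = 0.60 and s = 0.70, counting gives 42% and normalizing gives 51%.

The missing fraction, p(1 − s), appears as double negatives once conjugated JOVI.1 marks TRBC1. Therefore, co-stain several donors, exclude antibody interference and secondary cross-binding, and choose a reagent giving two distinct clusters with at most about 3% double negatives. JX1.1 and KFNM are candidates, but results vary among laboratories, so this local check is essential. Then report TRBC2+ cells over all αβ cells.

The TRBC1-negative fraction also approximates p, regardless of s. This inferred fallback requires healthy, resting cells and two clean peaks. In patients, receptor-negative tumors or spurious dim subsets can break those assumptions.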